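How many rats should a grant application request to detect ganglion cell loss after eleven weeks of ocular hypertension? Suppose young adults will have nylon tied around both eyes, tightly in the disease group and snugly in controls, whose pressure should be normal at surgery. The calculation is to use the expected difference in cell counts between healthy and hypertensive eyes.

In young Long Evans rats, roughly half of snugly sutured eyes turn hypertensive within three to five weeks despite starting normal. Plan for this in other strains too.

If a fraction f of controls suffers the full loss D, the observed difference is (1 − f)D. Sample size scales with the inverse square of that difference, so f = 0.5 roughly quadruples it at equal variance.

Loose tying reduces f, but some eyes still fail. Budget for visibly gapped shams, weekly pressures throughout, and spare animals, excluding control eyes with under 80% of readings below 20 mmHg.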